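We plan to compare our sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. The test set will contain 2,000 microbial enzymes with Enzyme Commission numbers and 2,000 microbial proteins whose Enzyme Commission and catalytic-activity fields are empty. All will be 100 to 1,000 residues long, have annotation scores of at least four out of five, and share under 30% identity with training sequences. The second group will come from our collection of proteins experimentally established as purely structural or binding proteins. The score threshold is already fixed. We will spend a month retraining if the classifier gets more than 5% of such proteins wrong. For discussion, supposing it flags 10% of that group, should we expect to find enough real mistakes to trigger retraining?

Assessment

Ten percent of 2,000 is 200 flagged proteins, and retraining requires more than 100 real mistakes. So at least half of the flags would have to be excused before the decision changed. Could that happen?

My first concern is the empty fields. Besides selecting non-enzymes, a blank admits enzymes whose activity nobody has tested, and a high annotation score reflects how much is recorded without proving that catalysis is absent. If blanks were the only evidence, many flags might be discoveries. But these proteins also come from a collection experimentally established as purely structural or binding. A few could have an overlooked catalytic role, yet I would need 100 of them, one in twenty of the whole collection, all among those flagged. That seems very unlikely.

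What else does choosing binding proteins bring in? Some retain an enzyme's fold after losing its catalytic residues, which could fool a sequence classifier. Would that excuse the calls? No, because calling an inactive relative an enzyme is a real error on exactly the kind of protein the rule covers. Similarly, the identity cutoff makes the test harder as well as limiting memorization, but it cannot turn a wrong call into a right one.

Could chance explain the excess? The standard error is the square root of 0.1 times 0.9 divided by 2,000, about 0.67 percentage points, giving an interval of roughly 8.7% to 11.3%. Related proteins may fail together, but even if that cut the effective sample to 400, the lower limit would be around 7%. The threshold is already fixed, so tuning on these proteins cannot have distorted the rate, and the 2,000 enzymes do not enter its denominator.

Yes, if the classifier flags 10% of that group, you should expect enough real mistakes to trigger retraining. I am confident that most of the 200 would be true errors, leaving the rate comfortably above 5%, so go ahead as planned.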